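A quick look at the chromatogram would credit the enzyme HMGR with raising taxadiene, a drug precursor, in engineered leaves. The credit is misplaced. HMGR raises one of the plant's own compounds, which leaves the column at almost the same moment and even shares taxadiene's main ions.

Prion diagnosticians face something similar when they classify disease by the size of a fragment left after digestion. With gentle digestion and one particular antibody, type 1 can display the band that defines type 2, possibly because the antibody prefers a short, fragile fragment. The chemistry differs, but both fields rely on a signature that has more than one author.

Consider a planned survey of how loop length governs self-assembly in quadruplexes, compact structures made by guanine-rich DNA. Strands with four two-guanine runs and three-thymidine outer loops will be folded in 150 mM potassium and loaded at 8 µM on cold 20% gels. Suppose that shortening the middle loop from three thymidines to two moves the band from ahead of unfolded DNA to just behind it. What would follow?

Once more a position is serving as a signature, and a change in shape can forge a change in size. The dimer, like taxadiene or type 2, is the presumed author. The alternative is a single strand whose loops run anticlockwise. The survey could announce assembly when the molecule has merely folded another way.

Such two-layered monomers really can trail unfolded DNA through topology alone, although few have been characterised, so the band leaves strand number open. To settle it, heat and cool at 0.2°C per minute near 8 µM, watching absorbance at 295 nm. Curves that disagree suggest several strands. In NMR, a monomer shows eight imino proton peaks, several above 12.0 ppm, that vanish immediately in heavy water, whereas multimers keep some overnight. Then dilute DNA and potassium tenfold, separately, and watch for monomer peaks gaining share, because multimers found at 400 µM need not explain a band at 8 µM.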